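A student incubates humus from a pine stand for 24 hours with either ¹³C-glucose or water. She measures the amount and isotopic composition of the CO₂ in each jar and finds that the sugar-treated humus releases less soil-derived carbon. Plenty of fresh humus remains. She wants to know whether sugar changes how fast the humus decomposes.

**Has decomposition slowed?**

She cannot tell. Microbes can switch to respiring sugar while dismantling humus for nitrogen, raising gross nitrogen mineralisation severalfold.

**What should she measure?**

She should repeat both treatments with parallel jars given a little ¹⁵NH₄Cl, measuring ammonium-N (M) and its ¹⁵N atom% excess (E) immediately and at time t, within a day. Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

**What if that rate rises while native respiration falls?**

She should report decoupled fluxes. Decomposition may have accelerated, although microbial turnover could also supply the ammonium.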